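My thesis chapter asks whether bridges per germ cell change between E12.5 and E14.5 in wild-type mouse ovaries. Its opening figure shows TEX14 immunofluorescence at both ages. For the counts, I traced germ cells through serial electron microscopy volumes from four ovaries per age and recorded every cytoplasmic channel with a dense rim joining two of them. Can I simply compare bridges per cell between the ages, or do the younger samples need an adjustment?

Calculate bridges per germ cell for each ovary and compare the ages directly, with no adjustment. Early bridges are undercounted when a structure must show TEX14 to be included. That protein accumulates slowly, reaching only around half of bridges at E12.5 and most by E14.5, which is why fluorescence counts should be based on RacGAP.

Your bridges were identified by their structure in electron micrographs. A young bridge is visible there whether or not it has recruited TEX14, and the immunofluorescence figure contributes nothing to your totals. Scaling up the E12.5 values would introduce an error.

Proceed with the ordinary analysis. Divide the bridge total (B) by the germ-cell total (N) from the same volume, and use 2B/N if you want connections per cell. Handle cells cut by the edge of the volume in the same way at both ages. Treat each ovary as one replicate, plot all eight values and give the difference with a confidence interval. Any difference can be read as a change in bridge abundance, within that uncertainty.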